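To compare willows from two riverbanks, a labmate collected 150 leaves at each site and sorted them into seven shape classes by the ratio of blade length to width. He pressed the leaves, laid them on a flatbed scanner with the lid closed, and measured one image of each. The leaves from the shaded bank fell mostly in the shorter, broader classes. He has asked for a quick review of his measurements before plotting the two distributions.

The measurements are suitable as they stand. A ratio taken from a single image becomes misleading when one dimension slopes out of the image plane, as it could if he had photographed leaves hanging on the tree. A blade pointing partly at the lens would then look stubby and could slip into a lower class. He would need several views to find the one facing him most directly.

These leaves were pressed and held against scanner glass. Both length and width lay in the plane being recorded, so each appears at full size. Further scans would reproduce the same geometry, and there is no perspective error to justify collapsing the seven classes or describing the ratios as underestimates.

He should carry on by dividing each blade's length by its greatest width, applying identical class limits to both sites, and plotting the proportion in each class. Any formal test should account for leaves that came from the same tree. The broader outlines from the shaded bank can be read as a real feature of the leaves he collected.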